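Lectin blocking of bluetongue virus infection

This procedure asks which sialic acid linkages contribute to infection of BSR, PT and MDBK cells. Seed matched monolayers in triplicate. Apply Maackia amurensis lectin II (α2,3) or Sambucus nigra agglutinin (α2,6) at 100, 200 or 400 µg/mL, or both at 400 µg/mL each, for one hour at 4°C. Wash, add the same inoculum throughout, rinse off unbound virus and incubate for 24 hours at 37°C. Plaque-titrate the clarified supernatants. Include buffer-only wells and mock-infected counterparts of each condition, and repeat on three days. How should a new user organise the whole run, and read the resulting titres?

My first thought is what the lectins do besides masking sugars. At 400 µg/mL they are at a few micromolar, and bound lectin survives washing and can be internalised on warming. Could sick cells explain a lower yield? A tenfold drop would require losing most productive capacity. After one cold hour and removal of free lectin, I think that unlikely, and the mock-infected wells can reveal it if viability is measured. The combination deserves the closest look because it carries 800 µg/mL in total.

Next I consider what else they bind. Maackia lectin II also recognises some sulfated glycans, and either bulky lectin can obscure neighbouring sites. That limits how exclusively I can assign a receptor, but leaves the comparison useful. Serum sialoglycoproteins would soak up lectin, so I would rinse them away first. Chilling and washing can lift cells, but the buffer wells share that handling.

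I would seed infected and mock wells together for each line, covering buffer, the six single-lectin treatments and the combination. I would apply lectins in cold serum-free buffer, wash gently, adsorb the same inoculum in the cold so that blocked surfaces do not turn over, rinse, and warm. At 24 hours I would measure cell number and viability in the mocks, clarify all infected supernatants identically, and titrate them on one indicator line. Each day's mean log titre would then be compared with that line's own buffer control.

The procedure should work as planned. A dose-dependent fall with healthy mocks supports a contribution from α2,3-linked glycans for Maackia, or α2,6-linked glycans for Sambucus. A larger combined fall is consistent with both contributing, though the doubled dose prevents a claim of synergy. No fall is informative only if that lectin binds the line. These titres measure released virus, so attributing the effect specifically to attachment would need a binding assay.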